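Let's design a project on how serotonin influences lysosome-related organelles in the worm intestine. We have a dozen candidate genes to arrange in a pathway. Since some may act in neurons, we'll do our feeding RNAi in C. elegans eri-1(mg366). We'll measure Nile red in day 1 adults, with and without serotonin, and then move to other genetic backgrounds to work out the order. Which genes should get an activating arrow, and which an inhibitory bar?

Every symbol in that diagram depends on a sign, so ask whether the sign will survive a change of strain. You might expect eri-1 just to turn up the volume, and for many genes it does. For some, though, it gives the opposite answer. Knock down daf-9 or obr-2, and the signal rises in eri-1 but falls in N2 and several mutant backgrounds. Mix those backgrounds in a pathway analysis, and you could mistake a strain difference for an interaction between your candidates.

Your first and most important move is therefore to take the hits into N2, with four biological replicates. Express each result as a log fold change over that strain's vector control, under the same serotonin condition. Plot eri-1 horizontally and N2 vertically. Look in the upper left and lower right quadrants, and make sure the replicates really place the points there.

Second, test those clones in both strains at once. Use the same bacterial cultures and animals of the same stage. Run empty vector, and run pgp-2 RNAi, which brings the signal down. If the strains now agree, you were probably seeing a difference between runs.

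Third, look at the worms. Have they reached adulthood? Is the gut intact? If healthy animals still disagree, get a mutant allele or do a rescue.

Only then should you chase the explanation. It's tempting to credit neurons, but that is conjecture. Deeper knockdown or the physiology of eri-1 might equally be at work. Diluting the bacteria, then comparing gut-restricted with neuron-restricted RNAi, is a reasonable first attempt with no assurance of success. If dilution restores the N2 direction, RNAi strength matters, through either depth or spread. If the tissues give opposite effects, that points to spread.

So draw the symbols for genes whose direction holds. For persistent reversers, show both results, and leave the symbol blank until the mutant or rescue supplies it.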